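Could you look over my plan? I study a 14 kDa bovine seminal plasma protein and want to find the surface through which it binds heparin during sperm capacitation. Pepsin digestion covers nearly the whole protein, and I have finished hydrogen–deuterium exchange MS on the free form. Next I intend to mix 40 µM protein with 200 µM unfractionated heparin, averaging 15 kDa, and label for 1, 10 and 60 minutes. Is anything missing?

Your heparin chains are long enough to hold several proteins each. At saturating doses, or even equimolar ones, promiscuous electrostatic contacts and possibly aggregation can make the entire protein look protected while peptides disappear. I would invert your ratio and begin with five proteins per chain.

Calculate heparin in mg/mL as protein (µM) × chain mass (kDa) / (1000 × proteins per chain). You need 0.12 mg/mL for 5:1. Prepare a 2:1 sample at 0.30 mg/mL and a heparin-free control too.

Verify binding by size exclusion in your labeling buffer, since salt weakens it. Add a time point of 30 seconds or less, because protection could fade before your first minute. Then pilot all three samples with deuterium, comparing coverage, isotope envelopes and uptake.

Keep the lowest dose giving repeatable, localized protection with good coverage. Go lower if everything is protected, and gradually higher if nothing is. Favor regions that appear first and strengthen with dose, then test them by mutagenesis.

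Support for 5:1 is thin and labs report mixed outcomes, so let your pilot decide.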